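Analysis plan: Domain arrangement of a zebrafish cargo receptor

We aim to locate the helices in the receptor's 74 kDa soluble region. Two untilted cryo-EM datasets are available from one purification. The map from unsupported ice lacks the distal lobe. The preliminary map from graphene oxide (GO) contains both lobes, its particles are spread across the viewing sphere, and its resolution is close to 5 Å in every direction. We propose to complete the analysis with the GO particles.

A truncated map calls for a deeper search when the complete particles on GO adopt too few orientations. In that circumstance, removing the dominant partial classes from the unsupported stack and reclassifying the remainder in 2D may uncover intact molecules that fill the gaps. Our GO particles already cover the sphere and give uniform resolution. There are no gaps to fill, so we will use standard processing.

1. We will review motion correction and contrast transfer function fits for the GO micrographs, excluding images with heavy drift, crystalline ice or thick folds of support.
2. We will clean the picks by ordinary 2D classification, retaining classes with secondary structure and both lobes. Small, clear classes will be kept so that cleaning does not narrow the coverage.
3. We will remove duplicate picks, generate an initial model from the data and refine it using independent half-sets.
4. We will recalculate the angular distribution and directional resolution to confirm that the final selection remains evenly sampled.
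5. We will compare the visible helices with the secondary-structure prediction and inspect the distal lobe for continuous density. Interpretation will be limited to the detail that local resolution supports.
6. If particle number limits the map, we will record more untilted GO movies. Tilting would cost signal without supplying any direction that we lack.

The unsupported data will be archived, and the difference between preparations will be reported. Damage at the air–water interface is a likely reason for the absent lobe, although GO could instead be stabilizing a region that is naturally disordered. We will therefore describe the final structure as the conformation observed on GO, without claiming that the lobe is rigid in solution.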